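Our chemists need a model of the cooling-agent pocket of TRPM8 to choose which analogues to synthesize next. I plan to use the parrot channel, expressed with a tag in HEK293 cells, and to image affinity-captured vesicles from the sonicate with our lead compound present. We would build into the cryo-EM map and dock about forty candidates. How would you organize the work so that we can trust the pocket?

Images of avian TRPM8 vesicles have poor signal-to-noise when affinity capture is the last purification step. Your docking depends on side chains and a ligand pose built from those images, so freezing the eluate puts the whole ranking at risk. Adding size exclusion makes contrast and distribution much better. That result is dependable even though its explanation is still open.

Work cold and concentrate the eluate to 0.5 ml. After a 2-minute spin at 10,000g, send the supernatant through a Superose 6 Increase 10/300 in elution buffer, with your compound included. Take the void peak, generally at 8.5–9 ml, shrink it to about 30 µl in a 100 kDa filter and vitrify without delay.

Screen those grids before collecting a full dataset. If the micrographs are clear but a flexible region stays unresolved, classify the particles or stabilize one state, because another column run will not make the channels share a conformation.

Make the void pool your standard sample, and hand the model to your chemists only once the density supports the pocket and ligand.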